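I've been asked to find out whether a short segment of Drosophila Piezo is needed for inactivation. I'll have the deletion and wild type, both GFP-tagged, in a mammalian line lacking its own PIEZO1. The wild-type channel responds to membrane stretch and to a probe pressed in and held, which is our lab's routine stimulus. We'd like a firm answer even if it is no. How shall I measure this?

I would be judging a self-limiting response by how fast it disappears, which works only if the drive persists. A compliant body held out of shape doesn't maintain its initial resistance. The response may then end on schedule whether or not its internal brake works.

If I use our routine, the host cell is that body. It will relax beneath the probe, and channels will probably close as the force ebbs. I might see matching traces and write off a segment that matters. I can only suspect this for the fly protein, and reports on mammalian PIEZO1 are themselves mixed, so I need to check directly.

Since poking can give an inactivation-deficient PIEZO1 an ordinary time constant, I won't let it decide whether this deletion merits further work. I'll start with cell-attached pressure clamp at −60 mV in high potassium, stepping for 500 ms in 5 mmHg increments to find saturation. I'll compare peak-to-end ratios at three pressures near that plateau, using fly wild type as my reference. Next I'll see how much a 500 ms moderate prepulse reduces a strong test response, because merely deactivated channels should reopen. Poking both constructs will show whether the assays disagree, but I'll answer no only if decay and availability under suction both match.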